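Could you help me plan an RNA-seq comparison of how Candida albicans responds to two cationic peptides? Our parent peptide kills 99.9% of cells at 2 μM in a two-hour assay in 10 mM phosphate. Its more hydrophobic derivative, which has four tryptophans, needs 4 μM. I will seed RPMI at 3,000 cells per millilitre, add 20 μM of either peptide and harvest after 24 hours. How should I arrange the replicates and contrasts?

Those four tryptophans suggest that the derivative may stay active in salt, in which case 20 μM could leave you no RNA. With a sparse inoculum and a full day of exposure, even 4 μM may stop growth. The parent, though stronger in buffer, may lose most of its activity. Settle the doses first.

1. Titrate each peptide twofold from 0.4 to 100 μM in RPMI at your inoculum. Read XTT reduction at 24 hours and find the concentration giving 90% inhibition.
2. Start at one quarter to one half of each value, adjusting to obtain similar inhibition and enough biomass.
3. If you cannot run a pilot, try 1 to 2 μM derivative and 16 to 30 μM parent. These are extrapolations from little evidence, and the fractions are not validated for transcriptomics.
4. Before extraction, use a parallel dilution plate to confirm substantial growth below control levels, with mostly intact membranes.

Then sequence at least three independent cultures per condition. Contrast each peptide with untreated cells before comparing the two responses.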